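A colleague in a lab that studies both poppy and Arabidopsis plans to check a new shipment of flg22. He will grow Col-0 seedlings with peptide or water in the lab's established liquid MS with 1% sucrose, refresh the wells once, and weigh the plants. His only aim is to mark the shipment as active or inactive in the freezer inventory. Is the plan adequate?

Yes, it is. Refreshed sucrose medium becomes a problem when the seedlings are breadseed poppy, because most responsive cultivars look insensitive in it and need sucrose-free, unrefreshed medium instead. His seedlings are Arabidopsis, which responds under the sucrose protocol, and he is asking only whether the peptide works. Clear inhibition relative to water answers that question without implying anything about suitable conditions for poppy. He should run the check as written and mark the shipment active if the treated seedlings are clearly lighter.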